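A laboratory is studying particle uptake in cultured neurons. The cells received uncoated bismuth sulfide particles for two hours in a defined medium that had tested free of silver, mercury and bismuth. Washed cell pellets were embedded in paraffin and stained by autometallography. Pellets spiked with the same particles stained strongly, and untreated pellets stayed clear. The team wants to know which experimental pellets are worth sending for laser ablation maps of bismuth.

Autometallography grows grains on reactive inorganic deposits, while ablation counts an element whatever its chemical form. Write the total concentration as T = R + U, where R is the reactive portion and U is the portion that cannot be developed.

A section stains when R exceeds a very small threshold, a. It gives a map when R + U exceeds a much larger threshold, b. A clear section can therefore give a positive map only if U exceeds b − R, which is nearly b.

This can happen in human locus ceruleus, where a lifetime of exposure leaves metals in unknown forms. There, a negative stain sets no limit on U, and every case needs both measurements.

These cultures, however, briefly received a single source of bismuth, the sulfide, and the spiked pellets show that it develops. Thus U is negligible and T is approximately R. A negative stain implies that T is below a, and hence well below b.

The team should send the stained pellets as usual, with an untreated pellet for background. Faintly stained ones may still fall below the mapping limit.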